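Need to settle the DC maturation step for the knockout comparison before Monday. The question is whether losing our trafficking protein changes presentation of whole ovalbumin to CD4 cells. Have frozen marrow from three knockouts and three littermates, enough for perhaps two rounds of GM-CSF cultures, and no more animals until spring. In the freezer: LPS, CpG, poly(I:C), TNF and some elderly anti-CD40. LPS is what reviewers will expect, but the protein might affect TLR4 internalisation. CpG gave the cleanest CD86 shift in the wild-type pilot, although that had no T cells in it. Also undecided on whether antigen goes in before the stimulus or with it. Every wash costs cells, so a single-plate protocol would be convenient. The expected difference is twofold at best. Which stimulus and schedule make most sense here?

I'd give antigen first, then TNF. CpG and poly(I:C) need endosomal delivery, so they share LPS's potential trafficking confound.

1. Plate 10,000 to 20,000 DCs per round-bottom well, keeping mice separate, with low-endotoxin ovalbumin at 10, 30, 100 and 300 µg/ml for three hours, since maturation reduces uptake.
2. Add TNF at 20 ng/ml overnight without washing. Include unstimulated wells and, for reviewers, LPS at 100 ng/ml.
3. Wash twice in the plate, add 50,000 to 100,000 OT-II cells, and measure IL-2 at 24 hours.

Run a 323-339 peptide titration alongside, since a difference with protein alone points to uptake or processing. TNF matures DCs modestly, so check CD86 and MHC II in both genotypes. If it's too weak, use CpG in round two, provided both genotypes mature equally with it. Keep the washes, because CpG left in can suppress T cells through nitric oxide and prostaglandin E2. Washing may not fully prevent this, so compare with antigen alone.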